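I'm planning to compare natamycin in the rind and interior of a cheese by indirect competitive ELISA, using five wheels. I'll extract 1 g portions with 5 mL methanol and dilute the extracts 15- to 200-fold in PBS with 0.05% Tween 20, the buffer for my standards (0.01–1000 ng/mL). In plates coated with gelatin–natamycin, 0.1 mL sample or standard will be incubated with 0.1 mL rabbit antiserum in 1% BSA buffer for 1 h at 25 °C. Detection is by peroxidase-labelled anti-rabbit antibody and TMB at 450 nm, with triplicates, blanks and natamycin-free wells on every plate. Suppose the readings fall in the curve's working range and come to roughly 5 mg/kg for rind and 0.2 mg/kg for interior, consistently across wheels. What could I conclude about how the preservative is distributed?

Let's ride along with a natamycin molecule. Applied to the surface, it is poorly soluble and mostly stays there. Methanol then dissolves it from either portion. It could degrade in strong light while waiting, but ordinary shaded handling should lose little, and rind and interior get the same treatment.

Next we dilute it. The rind extract holds roughly 1,000 ng/mL, giving 5 ng/mL at 200-fold, while the interior holds roughly 40 ng/mL, giving 2.7 ng/mL at 15-fold. Both are far below its solubility limit, and an hour in neutral buffer at 25 °C leaves it intact.

Now it meets antibody, accompanied by methanol that our standards lack. At worst we have 6.7%, halved by the antiserum to 3.3%. Antibodies usually tolerate that with a modest curve shift, whereas erasing our contrast would take a 25-fold error. If methanol or cheese components suppress binding, they would mainly inflate the less diluted interior, understating the contrast.

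We can conclude that natamycin is concentrated in the rind, at roughly 25 times the interior level, consistent with surface application and limited inward migration. The interior's 0.2 mg/kg is the less certain figure, so we would check it against natamycin-free cheese extract before quoting it precisely.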